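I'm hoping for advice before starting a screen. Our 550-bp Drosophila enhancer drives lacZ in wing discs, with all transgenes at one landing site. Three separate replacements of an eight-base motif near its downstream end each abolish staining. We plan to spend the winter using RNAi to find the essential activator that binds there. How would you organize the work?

First check that an essential activator exists. Every replacement could leave a faulty complex that inhibits the remaining enhancer.

Begin with two nested truncations removing the motif and its surroundings, since excising eight bases could reproduce the fault. Compare them with the wild type and two spacing-preserving replacements, recording the proportion of transgenic larvae stained, the pattern and the intensity.

If truncation weakens expression too, the screen is reasonable, though lost neighbors might contribute.

If expression persists, postpone screening and invert a 50–80-bp window containing the motif, once intact and once mutated. Repeat with another window to check junction effects. Recovery in the mutant, with a functional intact inversion, points to local disruption. This test has a slim record and may not apply to loosely organized enhancers.

Before abandoning the activator, especially if nothing recovers, mutate adjacent sites with and without your replacement. Higher or restored staining suggests a repressor whose deletion concealed a real activator.

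Even a fully active truncation could fail at long range, which only editing the native enhancer will reveal.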